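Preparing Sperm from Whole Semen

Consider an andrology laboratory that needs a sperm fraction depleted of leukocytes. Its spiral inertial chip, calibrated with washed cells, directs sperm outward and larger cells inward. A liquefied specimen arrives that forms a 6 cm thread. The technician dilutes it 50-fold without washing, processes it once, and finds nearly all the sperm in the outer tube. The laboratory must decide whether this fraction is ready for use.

Calling it clean would confuse recovery with separation. Viscous semen, even diluted, can divert most leukocyte-sized particles outward while sperm behave normally. Recirculate the outer fraction at unchanged flow, discarding the inner, for four passes initially. The first one or two chiefly condition the fluid, apparently by clearing gel-like material, and only later passes purify. In a test portion, count fluorescent 10-µm beads after every pass and confirm their return to the inner wall. If they never return, dilute further or prewash. Evidence is limited, so verify with actual leukocytes.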